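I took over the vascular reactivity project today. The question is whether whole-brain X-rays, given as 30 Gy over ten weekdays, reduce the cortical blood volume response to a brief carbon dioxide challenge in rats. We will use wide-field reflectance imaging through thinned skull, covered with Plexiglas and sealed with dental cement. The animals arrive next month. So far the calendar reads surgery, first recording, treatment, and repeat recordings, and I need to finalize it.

I should put irradiation ahead of surgery and use a separate unirradiated group as my reference. A clinical X-ray course can spoil the optics of a cemented Plexiglas window. Blur and stray light would dilute the reflectance change, and I could mistake that for vessels failing to dilate.

Could I keep the calendar and add shams? No, because their windows would only age, while the treated windows would both age and absorb dose. A rat's first recording cannot separate those effects either. Losing the pairing may cost me more animals, but extra animals would never remove this bias.

I'll randomize age-matched rats to X-rays or anesthesia alone, then implant everyone a week or two after the final session, if weight and scalp permit. That delay is only a working estimate. After recovery and acclimation, I'll compare the groups at about four, eight, and twelve weeks.

The concern rests on sparse evidence from mice, and I don't know its size in our preparation. I'll track raw reflectance and vessel sharpness at fixed settings to check that the groups remain optically comparable.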